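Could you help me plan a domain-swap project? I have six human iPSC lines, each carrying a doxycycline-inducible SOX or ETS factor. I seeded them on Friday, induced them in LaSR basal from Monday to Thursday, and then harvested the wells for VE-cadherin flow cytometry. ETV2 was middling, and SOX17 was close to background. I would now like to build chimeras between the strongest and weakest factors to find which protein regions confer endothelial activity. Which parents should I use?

Your cells stayed in their original wells and saw one induction medium, so your weak parents may be capable factors. Replating alone can lift SOX17 from a few percent VE-cadherin-positive to nearly half. Unpassaged ETV2 cultures can go from about a third converted in LaSR basal to nearly complete conversion in plain DMEM/F12. Settle the ranking before cloning.

1. Induce every line in LaSR basal, mTeSR and plain DMEM/F12, keeping growth factors and prior maintenance identical.
2. On day 2, dissociate half the wells with Accutase. Reseed at about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and continued doxycycline. Leave the others undisturbed, and include uninduced controls.
3. After equal induction times, score VE-cadherin, CD34 and CD31 separately. Count converted cells too, correcting for the fraction replated.

The replating evidence rests mainly on SOX17 in one line, so confirm the order in a second background. Choose as your weak parent a factor that is demonstrably expressed yet stays low across media, densities and induction lengths.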